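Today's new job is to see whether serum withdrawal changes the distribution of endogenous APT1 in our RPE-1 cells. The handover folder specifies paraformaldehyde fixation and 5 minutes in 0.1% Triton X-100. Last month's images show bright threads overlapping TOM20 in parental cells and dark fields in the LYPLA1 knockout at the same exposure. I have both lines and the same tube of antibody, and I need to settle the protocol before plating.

Is there any reason to change the preparation? APT1 causes trouble when an antibody sees it on a blot, or after overexpression, yet gives no specific staining at native levels. The epitope is then probably masked, and swapping permeabilization for SDS and heat retrieval is worth trying. Experience with that differs among labs, so it needs its own depletion check.

Here, though, Triton already gives a bright signal that vanishes in the knockout. This antibody is reaching its target in these cells. The location also comes from the endogenous protein, so no fluorescent fusion is steering my expectations. Harsher treatment would only risk losing cells and extracting soluble protein.

I'll keep the existing fixation and the 5 minutes in 0.1% Triton. I'll plate fed and starved cells together, stain them in one batch for APT1 and TOM20, and include knockout coverslips under each condition to measure background. Then I'll image at fixed, unsaturated settings and compare mitochondrial overlap across independent platings.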